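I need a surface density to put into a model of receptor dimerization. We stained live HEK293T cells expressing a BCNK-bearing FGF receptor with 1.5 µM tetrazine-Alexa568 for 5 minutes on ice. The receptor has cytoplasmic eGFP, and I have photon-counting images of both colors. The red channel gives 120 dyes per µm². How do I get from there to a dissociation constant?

Measure your labeled fraction before fitting anything. On cells, labeling slows sharply after a brief burst, leaving perhaps a fifth labeled, so your density and dissociation constant could come out fivefold low.

Obtain each fluorophore's brightness B by solution fluorescence correlation spectroscopy at your imaging settings, using BCNK-reacted dye. Within one membrane mask, calculate N = mean counts / (dwell time × B). Divide 120 by the fraction N(dye) / [N(eGFP)/0.8], and fit with that density.

Labs report mixed yields, so check yours instead of simply multiplying by five.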